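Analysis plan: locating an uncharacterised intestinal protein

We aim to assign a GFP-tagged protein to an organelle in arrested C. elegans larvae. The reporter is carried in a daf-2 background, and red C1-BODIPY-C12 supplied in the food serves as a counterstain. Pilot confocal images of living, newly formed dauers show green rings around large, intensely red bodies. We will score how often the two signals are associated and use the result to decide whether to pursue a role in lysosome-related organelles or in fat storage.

The protein's assignment depends on identifying the red bodies at the stage imaged. Experience with late non-dauer larvae would suggest gut granules. In new daf-2 dauers, however, strongly labelled bodies are predominantly lipid droplets, so that convention could place our protein on the wrong organelle.

1. We will provide dye from L1, since dauers do not eat. Larvae will be shifted to 25°C at L1 and imaged about 48 hours later, on dauer day 0. All groups will share this schedule, because droplet size peaks near 32 hours.

2. The deciding control will be daf-2; glo-4, which lacks gut granules. We will image it beside daf-2 at the same stage, with equal dye and unchanged acquisition settings. A preserved pattern will mean that granules contribute little. Loss of the red bodies will indicate that they were probably granules, in which case any droplet measurements will use fixed staining.

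3. We will seek positive evidence for droplets in three ways. Fixed BODIPY or Oil Red O should reproduce the live pattern and any size differences between strains. In a separate reporter strain, CGI-58::GFP should outline the red bodies. We prefer it to ATGL-1::GFP, which leaves droplets when CGI-58 is absent. Finally, labelled bodies should float with the triglyceride-rich fraction when a lysate is ultracentrifuged.

4. We will segment the red channel without an upper brightness cutoff, score each object for a green rim, and summarise by animal.

5. If the controls agree, we will report that the protein surrounds C1-BODIPY-C12-labelled lipid droplets, specifying the stage and feeding protocol. The mutant control is qualitative, so we will not estimate what percentage of red bodies are droplets.

Support for this assignment is narrow. We will repeat the controls before using older dauers, starvation or pheromone induction, or Nile Red. In L4 larvae and adults, we will still treat the brightest puncta as likely gut granules.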